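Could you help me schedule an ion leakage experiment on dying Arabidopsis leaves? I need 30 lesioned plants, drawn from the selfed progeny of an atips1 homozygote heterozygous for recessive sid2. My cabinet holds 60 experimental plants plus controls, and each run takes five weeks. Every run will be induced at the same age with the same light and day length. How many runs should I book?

Differences in induction between runs would be the obvious worry, but you have matched the conditions.

Your calendar also rests on a ratio borrowed from the allele's behaviour elsewhere. Such ratios can reverse when the trait changes, possibly because heterozygotes fall just short of the signal needed to trigger it.

If your heterozygotes formed lesions, one run would yield about 45 plants. They should stay clean, however, leaving about 15, so a single booking would give you half your replicates.

In atips1, sid2 suppresses lesions dominantly, and only the quarter of the family with two working SID2 copies is useful to you. Getting 30 with about 97.5% confidence takes roughly 165 established plants. Book three full runs, or fifteen weeks, and sow extra for germination. Since the evidence covers one allele combination, genotype clean and lesioned plants in the first run, and confirm the heterozygotes' phenotype before you fix the remaining dates.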